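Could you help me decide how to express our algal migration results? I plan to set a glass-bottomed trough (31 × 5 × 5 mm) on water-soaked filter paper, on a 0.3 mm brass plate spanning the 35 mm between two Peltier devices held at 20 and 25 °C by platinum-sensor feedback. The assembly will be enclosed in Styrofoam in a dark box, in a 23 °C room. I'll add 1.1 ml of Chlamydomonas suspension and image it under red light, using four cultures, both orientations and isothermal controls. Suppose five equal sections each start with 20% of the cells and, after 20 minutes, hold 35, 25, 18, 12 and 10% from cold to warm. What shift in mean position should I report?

Let's put the section centres at −12.4, −6.2, 0, 6.2 and 12.4 mm, with warm positive. We start with a mean of zero. Weighting by 0.35, 0.25, 0.18, 0.12 and 0.10 gives −3.9 mm.

Could room heat flatten the gradient between the Peltiers? Brass conducts well enough that, even uninsulated, we would need roughly 40 mm for air exchange to compete, and no point is more than 17.5 mm from a controlled end. With Styrofoam and at most a 3 °C difference from the room, we expect deviations of roughly a tenth of a degree, which do not matter here.

What do our controls cancel? Reversal handles fixed lighting bias and tilt. Convection, however, reverses with the gradient and vanishes in isothermal runs. It could carry upward-swimming cells coldward, which affects the mechanism we can claim but leaves the measured displacement valid.

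We should also check the dimensions, since they hold 0.78 ml rather than 1.1 ml. Only a different length would rescale our answer.

We report a mean shift of about 3.9 mm toward the cold end in 20 minutes, or 12.6% of trough length, estimated from section midpoints. We show the isothermal value alongside it and describe it as coldward redistribution.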